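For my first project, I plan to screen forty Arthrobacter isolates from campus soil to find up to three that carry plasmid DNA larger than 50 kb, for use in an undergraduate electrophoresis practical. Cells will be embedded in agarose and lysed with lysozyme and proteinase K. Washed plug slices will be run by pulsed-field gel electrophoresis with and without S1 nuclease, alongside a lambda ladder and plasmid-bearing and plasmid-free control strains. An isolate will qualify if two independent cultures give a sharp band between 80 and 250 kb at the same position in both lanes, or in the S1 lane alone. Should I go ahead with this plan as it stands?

We need at most three isolates that reliably give a large plasmid band, so missing some carriers costs us little, while choosing a false one would matter. Let's start with lysis. Arthrobacter strains vary in their sensitivity to lysozyme, and some plugs may release little DNA. That would undermine a prevalence survey, but here it simply removes isolates that would be awkward in a practical anyway.

Next we ask whether the scoring rule fits how plasmids run. Large circles tend to stay in the well or migrate anomalously, and S1 converts them to linear molecules that we can size against lambda. A band appearing only after S1 therefore fits a circular plasmid. Linear plasmids, which occur in Arthrobacter and its relatives, should run at the same position with or without S1, and proteinase K removes terminal proteins that might otherwise hold them back. Our rule sensibly admits both kinds.

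Could chromosomal DNA fool us? The intact chromosome is several megabases long, and random breakage gives a smear. Unresolved fragments can pile up in a compression zone, but the ladder shows us where resolution ends, and the plasmid-free strain shows the background produced by the procedure. Phage DNA could occasionally give a discrete band, although it would have to be unusually large for a temperate phage and abundant in two uninduced cultures, which is a remote concern for this purpose. The plasmid-bearing control will reveal a general technical failure, and the 80 kb cutoff leaves ample room for sizing error above our 50 kb requirement.

We cannot know that forty isolates will supply three winners, but the screen itself is the sensible way to find out. There is little risk of selecting an unsuitable isolate under these criteria, so we should go ahead as planned.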